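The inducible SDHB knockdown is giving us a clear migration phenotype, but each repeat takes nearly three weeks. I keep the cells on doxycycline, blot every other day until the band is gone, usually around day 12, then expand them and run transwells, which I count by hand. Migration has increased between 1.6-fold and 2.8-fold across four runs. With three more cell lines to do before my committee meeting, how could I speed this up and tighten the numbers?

I'd stop waiting for the blot before expanding. Grow the cells up during induction, assay on a fixed day, and start independent inductions a few days apart so the repeats overlap.

1. Run one time course for all three new lines in parallel, collecting on days 4, 8 and 12 and blotting together. After that, blot only on assay day.
2. Refresh doxycycline every 48 hours, and include uninduced cells and a doxycycline-treated nontargeting control, since the drug itself affects mitochondria.
3. Standardize the transwells. Harvest at 70 to 80% confluence, fix the starvation time, serum lot and cell number, and use triplicate inserts. Pilot the migration time so controls give enough cells to count, because small denominators make ratios noisy.
4. Stain with DAPI, image the whole membrane or fixed positions, and batch count in Fiji or CellProfiler.
5. Plate the same suspension in ordinary wells to correct for seeding and growth differences.

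You could also maintain induced cultures and assay twice weekly, which is useful for optimization, though those aren't independent inductions and the cells may adapt.

A 1.6-fold to 2.8-fold spread is normal for transwells. Analyze log counts paired by run, with each induction as one replicate.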